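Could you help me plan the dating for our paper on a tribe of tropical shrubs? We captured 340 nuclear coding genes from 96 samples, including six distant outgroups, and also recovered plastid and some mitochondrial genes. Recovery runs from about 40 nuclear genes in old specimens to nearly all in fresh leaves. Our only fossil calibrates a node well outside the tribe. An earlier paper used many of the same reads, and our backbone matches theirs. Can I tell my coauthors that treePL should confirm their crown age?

Most people would date bootstrap trees from their one alignment and quote that interval. But every replicate inherits the same assembly, alignment and filtering, and those choices can move an age by tens of percent, far beyond its interval. For now, tell your coauthors that the age may change substantially.

The matching backbone offers little reassurance, because crown age ≈ calibration age × crown depth / calibrated node depth, measured in substitutions per site. How you process the outgroups and old specimens can change that ratio while preserving relationships.

Here is my plan, with most of the value in the first three steps.

1. Reproduce the earlier pipeline. Also align your loci and samples in two ways, such as with MAFFT on nucleotides and with the codon-aware MACSE.
2. From each alignment, keep samples with at least 51, 170 or 272 genes, which is 15%, 50% or 80%. Adjust these cutoffs if they remove taxa defining the crown or fossil node.
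3. For all six matrices, estimate fresh branch lengths, cross-validate smoothing and date bootstraps under an identical calibration.
4. Date the plastid and mitochondrial sets separately. Be wary of the mitochondrial result, since those genes evolve slowly and yours are patchy.
5. Wherever intervals fail to overlap, compare depth ratios and examine outgroup alignments and long terminal branches. Change one step at a time, and repeat on shared taxa, since filtering also alters sampling.
6. Try other calibration ages and clock models on your preferred, youngest and oldest versions.
7. Tabulate all ages and intervals. Pick your preferred estimate on data quality, and put the spread of defensible estimates in the abstract as a sensitivity range. It is not a 95% interval.

The evidence for such shifts is narrow, so only these runs can tell you how far your age moves, or in which direction.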